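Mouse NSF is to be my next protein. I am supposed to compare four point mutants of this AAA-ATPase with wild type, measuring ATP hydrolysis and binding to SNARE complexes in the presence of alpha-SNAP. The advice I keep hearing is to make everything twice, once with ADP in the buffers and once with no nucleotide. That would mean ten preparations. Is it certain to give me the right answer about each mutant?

No. It will show whether my conclusions differ between those two preparations, but it cannot say which one resembles NSF in a neuron.

The reason to do it comes from yeast Drg1. There, an N-domain variant can ignore its substrate after nucleotide-free purification, yet bind and respond after purification with ADP. Five minutes in 1 mM ATP leaves the binding difference in place. Whether NSF behaves this way is unsettled, so I should treat its purification history as a variable and not count on assay ATP to reset it.

Trying just one mutant would be a false economy, because an unchanged result would not clear the other three. Even a mutant with ordinary basal activity needs both preparations, since in Drg1 an elevated rate can emerge only after purification with ADP.

I will therefore make all five proteins without nucleotide and again with 1 mM ADP in every buffer. I will measure basal hydrolysis, stimulated hydrolysis, binding and release, then report each mutant against identically prepared wild type with the condition stated.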